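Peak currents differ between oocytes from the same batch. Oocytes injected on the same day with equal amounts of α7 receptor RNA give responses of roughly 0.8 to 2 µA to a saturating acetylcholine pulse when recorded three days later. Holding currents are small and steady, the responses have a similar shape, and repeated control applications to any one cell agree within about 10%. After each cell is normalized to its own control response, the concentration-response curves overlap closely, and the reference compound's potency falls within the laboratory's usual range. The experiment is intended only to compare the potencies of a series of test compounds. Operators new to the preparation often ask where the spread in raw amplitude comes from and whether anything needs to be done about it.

This spread is normal, and nothing needs fixing. Oocytes differ in size, RNA retention and how efficiently they translate, assemble and deliver receptors to the surface. A two- to threefold range is modest for α7, which depends heavily on chaperones.

Receptor number sets the amplitude but should have little effect on potency at these currents. The repeatable controls, overlapping normalized curves and usual reference potency show that the assay is working.

Keep normalizing each cell to its own acetylcholine response, bracketing test applications with controls to catch drift. Test each compound on about five or six oocytes from at least two batches, including the reference in each batch. Keep the perfusion rate and oocyte position consistent, because α7 desensitizes so quickly that solution exchange affects apparent potency.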